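A pharmacologist would naturally assume that whatever S0859 does to neurons reflects its advertised block of sodium-bicarbonate transport. Yet a working dose can also silence GABA-A receptors, so altered activity may be credited to the wrong protein. A drug's label names only one of its ways of moving a measurement.

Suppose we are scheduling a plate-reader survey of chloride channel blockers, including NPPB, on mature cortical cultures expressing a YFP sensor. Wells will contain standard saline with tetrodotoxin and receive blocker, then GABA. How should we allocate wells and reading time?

These blockers may likewise disturb a second process that feeds the signal, although here it is voltage and needs its own measurement. NPPB depolarizes hippocampal neurons by roughly 10 mV, probably pulling chloride through unblocked pathways. Cortical cells may behave similarly. A rushed schedule would fold that rise into the GABA response, understating the block, and leave no way to distinguish it from acid quenching of YFP.

1. Read a baseline, add blocker alone and let the signal settle, allowing about four minutes for NPPB.
2. Report that shift separately, and measure GABA responses from the new level.
3. Book sister cultures for current clamp with blocker, GABA and both.
4. Duplicate blocker and vehicle wells in gluconate saline containing about 8 mM chloride. Take a vanishing rise as support for influx, and test a persisting one with a pH indicator.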